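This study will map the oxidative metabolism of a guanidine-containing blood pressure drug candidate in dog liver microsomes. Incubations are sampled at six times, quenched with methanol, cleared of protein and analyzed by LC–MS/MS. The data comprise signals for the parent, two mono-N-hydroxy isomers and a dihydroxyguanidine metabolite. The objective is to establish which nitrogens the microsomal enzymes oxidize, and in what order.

Monohydroxy signals can arise from oxidation of the parent or from spontaneous breakdown of a dihydroxy metabolite, which enzyme-free controls never contain. Before assigning order, we will therefore analyze supernatants immediately, hold them at room temperature, and repeat the analysis after four hours, one day and seven days against an internal standard. Any isomer rising as the dihydroxy metabolite falls will require independent evidence to be called a direct product, although both routes may operate. The precedent, dihydroxyarginine, is thinly documented, so we will test for reversion without assuming it.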